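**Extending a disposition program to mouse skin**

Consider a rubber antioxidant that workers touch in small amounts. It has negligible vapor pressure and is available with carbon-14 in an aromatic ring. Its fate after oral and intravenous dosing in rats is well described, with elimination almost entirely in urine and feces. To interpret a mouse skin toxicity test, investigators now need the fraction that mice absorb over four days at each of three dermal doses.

A summed recovery measures absorption only if every exit is sampled, including the lungs. Low vapor pressure says nothing about metabolites, and ring carbon that rats scarcely convert to CO₂ may be exhaled by mice. At low dermal doses, breath can rival urine, and even oral mouse data may understate it. The evidence is narrow and the cause unknown, so exhalation must be measured for each species and route, including the lowest dose.

Protect the dose site and place each animal in a sealed, flow-through glass chamber that separates urine from feces. Lead the exhaust through iced traps, first two of isopropanol for organics and then two of 1 N sodium hydroxide for CO₂. Replace and count them individually at 4, 8, 12 and 24 hours, then daily.

Add the trapped label to that in urine, cage rinse, feces, gut contents, tissues and remaining carcass. List washed dose-site skin separately. Seek 90–110% recovery, but also weigh any deficit against the absorbed amount. A sum obtained without traps is a lower bound unless recovery is essentially complete.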